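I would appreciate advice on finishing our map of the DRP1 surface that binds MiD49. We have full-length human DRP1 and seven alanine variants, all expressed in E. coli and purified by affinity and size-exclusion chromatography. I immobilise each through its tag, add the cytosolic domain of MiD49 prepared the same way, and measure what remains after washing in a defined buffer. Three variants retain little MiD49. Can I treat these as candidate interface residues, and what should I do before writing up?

A loss of binding can reflect a change in a protein's regulatory state as well as the removal of a contact. In cells, an alanine substitution can increase inhibitory phosphorylation far from the mutated residue. For DRP1 expressed in mammalian cells, I would therefore measure phosphorylation at S637 and pair each variant with an alanine at that site.

Your proteins, however, come from E. coli, which lacks the kinases that regulate DRP1, and they meet in a defined buffer with no kinase present. That route to lost binding is absent. Keep your eight constructs and compare the variants directly with wild type.

1. Repeat the pull-downs side by side with equal amounts of immobilised DRP1. Keep salt, nucleotide and washing conditions identical, and include beads without DRP1.
2. Quantify both proteins within the linear range of detection. Subtract the MiD49 retained by empty beads, divide by the DRP1 recovered, and report each value as a fraction of wild type.
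3. Titrate MiD49 against wild type and the three weak variants, since one concentration can make a moderate defect look complete.
4. Check folding by circular dichroism or thermal unfolding. Compare the size-exclusion profiles too, because DRP1 self-assembles and altered assembly could change retention. GTPase activity is not a substitute for measuring binding.
5. Confirm the defects with an independent protein preparation and, if practical, test a second partner for selectivity.

A variant that folds and assembles normally but consistently binds weakly identifies a residue important for the interaction, and you can present it as a likely part of the interface. Showing exactly what it touches would take structural evidence.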